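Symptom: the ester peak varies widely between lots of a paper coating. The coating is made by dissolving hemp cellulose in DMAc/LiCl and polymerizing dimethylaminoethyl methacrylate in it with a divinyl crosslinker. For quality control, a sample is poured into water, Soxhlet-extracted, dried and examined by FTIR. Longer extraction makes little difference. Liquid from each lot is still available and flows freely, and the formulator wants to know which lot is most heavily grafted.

Likely cause: The lots may contain different amounts of crosslinked polymer microgel. Water locks these particles, around 30 µm in diameter, inside the cellulose, and extraction cannot dissolve them. They can supply most of the ester peak.

Confirmation: Examine a drop of each liquid under dark-field illumination. Particle formation is not established for every formulation, so check yours.

Remedy: Start again from the retained liquid, and remove the particles before it meets water.

1. Make 10 mL up to 50 mL with DMAc containing about 6.6 wt% LiCl.
2. Spin for 10 minutes at about 1,450 × g, saving the sediment.
3. Pass the upper liquid through 10–16 µm sintered glass.
4. Precipitate it in about 500 mL of deionized water, and soak for five days, renewing the water every second day.
5. Vacuum-dry, then rank the lots by I(1724 cm⁻¹)/I(897 cm⁻¹).

If doubts remain: A band at 897 cm⁻¹ in the washed sediment signals lost cellulose, which may make the ranking unrepresentative. Do not rescue old readings with a single correction factor, or treat the new ones as proof of bonding.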